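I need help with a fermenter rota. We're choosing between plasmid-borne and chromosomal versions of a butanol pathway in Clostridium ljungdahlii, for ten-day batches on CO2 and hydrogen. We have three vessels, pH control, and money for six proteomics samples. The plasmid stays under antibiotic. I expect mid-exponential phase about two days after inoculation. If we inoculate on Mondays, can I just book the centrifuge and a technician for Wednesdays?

That booking would judge a long run by its opening stretch. An early comparison predicts the finish only if the competitors hold their relative positions, and replicating it won't tell you whether they do.

Here they may not. Plasmid and chromosomal strains can start with similar enzyme levels and then separate by stationary phase, with plasmid expression declining even under antibiotic. Nobody has established why, and the link to titer rests on limited, correlative evidence. Still, Wednesday's samples could flatter the plasmid strain and spend your whole budget before the useful difference appears.

Build the rota around early stationary phase instead. First run a pilot of each strain, recording density, pH and products, and book the technician for the day each curve levels off. Those days may differ. Match pH and antibiotic exposure, which requires a resistant integrant, and leave the gas flowing. Spend the six samples on three cultures per strain, taken before density falls. On each harvest day, allow time to chill 15–50 mL per culture, spin at 4,000 × g for 10 minutes at 4 °C, and freeze at −80 °C.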